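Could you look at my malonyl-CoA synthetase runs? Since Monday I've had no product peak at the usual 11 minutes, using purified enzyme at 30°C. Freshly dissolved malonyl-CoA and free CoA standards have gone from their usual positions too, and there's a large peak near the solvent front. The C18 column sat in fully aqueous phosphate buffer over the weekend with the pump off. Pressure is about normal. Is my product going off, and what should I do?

Your product is probably fine, and the column has most likely dewetted. When flow stops in fully aqueous buffer, water can withdraw from the hydrophobic C18 pores, so analytes pass through unretained at much the same pressure. Fresh standards losing their positions points to the chromatography, and that front peak probably contains your CoA compounds along with ATP.

Wash out the phosphate with 10 to 20 column volumes of 5% methanol in water, so it can't precipitate. Then run 20 to 30 volumes of pure methanol or acetonitrile to rewet the pores, return through 5% methanol, and equilibrate with 20 volumes of starting mobile phase. For a 150 by 4.6 mm column, one volume is about 1.5 mL. Inject both standards two or three times. If malonyl-CoA is steady near 11 minutes again, you can get back to your samples.

If retention doesn't return, make fresh mobile phases, checking the pH and any ion pairing reagent, and confirm that the lines are in the right bottles. Too much organic solvent gives the same picture, so try starting eluent mixed by hand to rule out a proportioning fault. Then run the standards on another C18 column. Normal retention there means yours needs replacing, preferably with a phase designed for fully aqueous use.

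Once the standards behave, run a fresh reaction alongside a control without enzyme, and spike a portion with malonyl-CoA to confirm the peak. This week's samples are worth reinjecting if they were kept mildly acidic and frozen. Repeat any that sat at room temperature at assay pH, since the thioester slowly hydrolyzes.

To prevent a repeat, keep 2 to 5% organic in the starting eluent if retention allows. Before weekends, flush out the buffer and leave the column in 60 to 70% methanol or acetonitrile.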